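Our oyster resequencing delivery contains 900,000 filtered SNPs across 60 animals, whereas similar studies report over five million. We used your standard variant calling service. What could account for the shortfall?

The likeliest cause is filtering that is too strict for oysters, whose very high polymorphism leaves many sites with missing calls or modest mapping scores. Confirming that requires your run's SNP count before filtering, so ask us for the raw VCF, filter log and mapping summary. Many millions of raw SNPs would point to the first cause below, while a low count would point to the others.

1. Filters may have removed good sites. Check the loss at each step, especially call rate, allele frequency and any SNP cluster or linkage filter. Requiring calls in nearly all 60 animals can discard much of the real variation, because reads map worst where they differ most from the reference. A reasonable restart is QUAL 30 and genotype depth of at least five, with a cap near twice the typical depth. Then raise the call rate gradually toward 80%, easing off if diversity per retained site (including invariant sites) falls.
2. Usable coverage may be low. Below about 10X after duplicate removal, depth filters become costly. Joint calling of all 60 helps, and below about 5X, ANGSD or extra sequencing is the better route. If depth is uneven, plot it against each animal's distance to the reference, and estimate diversity from animals above where the curve levels off, tolerating missing calls.
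3. The reference may be a poor match. Mapping rates under roughly 80% warrant a contamination screen and a mitochondrial species check, as oysters are easily misidentified. Remap to a closer assembly if needed.
4. Your animals may be less diverse, particularly if they come from a few hatchery parents. A kinship analysis would reveal that.

Check the published methods too, since those totals may include rare variants from hundreds of animals. If coverage and mapping are sound, your current set is ample for population structure, but resolve the shortfall before estimating diversity.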